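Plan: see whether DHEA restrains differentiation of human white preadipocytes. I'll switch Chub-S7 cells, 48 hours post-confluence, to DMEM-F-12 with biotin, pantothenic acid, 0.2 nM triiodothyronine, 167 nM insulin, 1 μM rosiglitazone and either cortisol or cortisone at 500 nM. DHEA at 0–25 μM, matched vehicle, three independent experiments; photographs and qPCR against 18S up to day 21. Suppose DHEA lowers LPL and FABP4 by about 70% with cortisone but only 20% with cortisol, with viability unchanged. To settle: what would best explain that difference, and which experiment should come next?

Cortisone barely activates the glucocorticoid receptor. It must first be reduced to cortisol by 11β-HSD1, using NADPH supplied by hexose-6-phosphate dehydrogenase in the endoplasmic reticulum. Added cortisol bypasses this step. Toxicity, receptor blockade or direct interference with PPARγ should affect both arms, so a much larger loss with cortisone points towards cortisol generation.

One alternative is unequal stimulus strength. Cortisol at 500 nM should nearly saturate the receptor, whereas cortisone may supply a weaker signal that any mild inhibitor of differentiation could overcome. To explain 70% against 20%, the cortisone cultures would have to sit on a much steeper part of the response curve. That is possible, but less likely if both vehicle arms differentiate similarly, and a cortisol titration would test it.

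A second concern is the direction of causation. Expression of 11β-HSD1 rises during differentiation, so low activity on day 21 could simply reflect fewer adipocytes. This would seriously weaken a late measurement, but is avoided by measuring early or briefly treating cells that have already differentiated.

The best explanation is that DHEA, or a metabolite, reduces 11β-HSD1 activity or expression and so deprives the cells of locally generated cortisol. The remaining 20% may reflect a smaller independent effect. The next experiment should measure cortisone-to-cortisol conversion in intact cells by LC-MS/MS or radiotracer, across the DHEA doses, within the linear period of the reaction and normalised to protein. Exposures of a few hours and of about two days, alongside HSD11B1 and H6PD transcripts, would help separate direct inhibition from reduced expression. A selective 11β-HSD1 inhibitor provides the positive control. In a parallel differentiation assay it should mimic DHEA with cortisone, and added cortisol should largely reverse both effects.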